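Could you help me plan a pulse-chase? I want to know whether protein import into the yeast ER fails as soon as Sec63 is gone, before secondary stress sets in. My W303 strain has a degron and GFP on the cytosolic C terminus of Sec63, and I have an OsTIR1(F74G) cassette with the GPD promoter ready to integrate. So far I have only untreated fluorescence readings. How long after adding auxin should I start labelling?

Swap the GPD promoter for ADH1 before you fix a labelling time. ADH1 already supplies enough receptor. GPD can remove more Sec63 before treatment, stressing your control, and leave more afterwards, so that continued import falsely suggests Sec63 is dispensable. The evidence covers few targets, so run the GPD strain alongside if you want the size of the penalty for yours.

Add 0.5 µM adamantyl-auxin to growing cells and read fluorescence, F(t), at 0, 15, 30, 60, 90 and 120 minutes. Also read untagged cells, B, and tagged cells without receptor, N. Loss before treatment is 1 − (F(0) − B)/(N − B), and the fraction remaining is (F(t) − B)/(F(0) − B).

Provisionally plan to label at 30 and 60 minutes. Proteins around the 80th to 90th abundance percentile, even in membranes, can be about 90% gone by the first time and over 95% gone by the second. Waiting hours invites the stress you hope to avoid. If the signal levels off above 10%, compare ADH1 with the weaker RNR1 promoter before labelling.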